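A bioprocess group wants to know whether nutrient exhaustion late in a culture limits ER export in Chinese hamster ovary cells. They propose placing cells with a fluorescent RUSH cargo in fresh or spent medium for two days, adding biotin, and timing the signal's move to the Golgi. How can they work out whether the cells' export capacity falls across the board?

Observed delay equals extra release time plus extra transport time for that cargo. Every RUSH cargo includes biotin-triggered release, so adding more cannot separate the terms. In human RPE1 cells after a day in EBSS, ManII-SBP-GFP stays late while other cargoes recover, which makes this a risk to check in hamster cells. Changing the trigger removes the shared step, so time an SLF-released reporter too. Removing the trigger eliminates the release term, so also follow endogenous ERGIC-53 accumulating at new peripheral sites. Infer a general export defect only if spent medium slows all three.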